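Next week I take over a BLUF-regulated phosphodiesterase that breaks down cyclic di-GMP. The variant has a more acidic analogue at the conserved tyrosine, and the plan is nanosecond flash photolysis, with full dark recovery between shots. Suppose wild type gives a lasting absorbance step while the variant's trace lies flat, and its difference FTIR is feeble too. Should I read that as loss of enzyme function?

I should measure cyclic di-GMP hydrolysis under sustained blue light and in the dark before deciding. I will run variant, wild type and enzyme-free buffer at saturating substrate, quench timed samples, and quantify product by HPLC. The initial slopes will give me absolute rates for both conditions.

Isolated flashes can miss a scarce, long-lived state that a lamp would build up, and FTIR subtraction erases whatever both samples contain. Their agreement therefore cannot establish inactivity. Stalled-looking spectra with efficient catalysis are known in vitro in a difluorotyrosine variant of the cyclase OaPAC, without a settled explanation. My enzyme has a different output domain, so I am treating that as a risk to test.

I will also compare dark and illuminated flavin spectra, beginning with about 500 μW at 455 nm for 20 s. A tiny red shift would be suggestive, but that link rests on little evidence and may not transfer.

Faster hydrolysis in light will mean photoactive, and equal activity above the blank will mean constitutively active. If wild type responds and the variant never exceeds the blank, I will record it as inactive within my detection limit under these conditions.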